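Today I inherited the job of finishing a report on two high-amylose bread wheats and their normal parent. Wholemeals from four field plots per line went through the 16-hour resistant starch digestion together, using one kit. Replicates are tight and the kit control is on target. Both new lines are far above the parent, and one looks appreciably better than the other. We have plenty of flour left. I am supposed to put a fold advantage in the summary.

Most people would divide one mean by the other and attach a confidence interval, reasoning that any reagent bias cancels within a run. It cancels only if it multiplies both flours equally. A different pancreatic α-amylase lot can roughly double one wheat wholemeal's reading and move another's much less, with the kit control almost unchanged. My interval would leave that uncertainty out entirely.

So I need the comparison repeated with a second lot. My plan is as follows.

1. I will record the lot on the original enzyme bottle, obtain a different one and set aside enough of each. Equal labelled activity tells me nothing about which will read higher.
2. I will confirm that milling was identical, then assay all four plots per line with both lots over several runs. Other reagents will stay the same, and results will be on a dry-weight basis.
3. I will add stored normal and high-amylose wholemeals to the kit controls each time.
4. For every flour, I will take ln(new-lot result/original-lot result) in each run, find the mean and its confidence limits, and exponentiate all three. Unless these factors agree across flours, I will use no common correction. If the original enzyme has run out, I will reassay everything with two available lots.
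5. I will work out the ratios between lines separately for each lot. If they conflict, the summary will show both and assert only what holds under both.
6. To explore a conflict, I will digest purified starch from the same grain with each lot. If the starch agrees, the flour matrix is implicated, although the wholemeal values remain the ones to report.

I expect a severalfold lead over the parent to survive, but the gap between the two new lines could nearly vanish. The evidence is too sparse to say how often lots differ or which is right, so the wording must wait for my own check.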